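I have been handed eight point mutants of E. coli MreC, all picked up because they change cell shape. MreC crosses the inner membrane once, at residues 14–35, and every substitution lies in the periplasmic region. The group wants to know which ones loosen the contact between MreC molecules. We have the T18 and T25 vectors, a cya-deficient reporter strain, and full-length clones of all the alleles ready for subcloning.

Moving the whole genes across is tempting, since it preserves topology. But full-length fusions can stay strongly positive for every mutant, including those with a damaged interface. Anchoring may concentrate them enough to saturate the reporter, or native partners may bridge them. Neither cause is proven, but I can avoid both by expressing the periplasmic domain in the cytoplasm.

1. My main construct will be residues 33–367, with no signal peptide. That removes the tail and essentially the whole anchor while keeping the membrane-proximal helices, which may form the contact.
2. I will attach T18 and T25 at the N-terminus, where the anchor was, and put each substitution into both fusions.
3. The wild-type domain must first give a strong signal against empty vectors. Then I will spot the mutants beside it on 40 µg/mL X-gal and 100 µM IPTG, overnight at 30°C.
4. I will make full-length pairs too, for comparison and for testing membrane partners. A blue spot there will not cancel a defect in the free domain.
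5. Any negative fusion gets an immunoblot, since degraded protein also gives no color.
6. I will check a few affected and unaffected alleles by crosslinking full-length MreC in cells. In a cysteine-free background, I need one interface cysteine within about 8 Å of its counterpart, and a separate variant with a more distant site as the negative control. After confirming that the variants keep their phenotypes, I will add 200 µM bismaleimidoethane for 15 minutes on ice, quench, and compare dimer bands with wild type.

That check matters because support for this design is qualitative and limited to one protein. A fainter dimer band could reflect either separation or a changed conformation. Weaker association can also accompany either activation or inactivation, so function needs its own assay.

The plan would not suit a protein that pairs through its anchor or needs periplasmic disulfides or cofactors to fold. If my wild-type domain is silent, I will rely on full-length crosslinking.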